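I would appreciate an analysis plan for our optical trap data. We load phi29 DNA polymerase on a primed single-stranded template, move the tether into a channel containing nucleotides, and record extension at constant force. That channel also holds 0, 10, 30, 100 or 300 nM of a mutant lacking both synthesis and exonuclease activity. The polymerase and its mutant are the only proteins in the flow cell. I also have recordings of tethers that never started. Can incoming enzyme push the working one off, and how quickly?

An inactive competitor becomes hard to interpret when it can also bind a partner, such as a helicase, and stabilize the complex. Longer runs can then hide displacement. Your polymerase works alone, so there is no such partner, and the ordinary competition analysis applies.

1. Use the fluctuations of the tethers that never started to set the shortest run you can resolve, x_min.

2. Convert extension to nucleotides at your working force. Apply one pause rule throughout, such as at least three seconds below one tenth of the mean rate. Score the first uninterrupted run on each tether, keeping total length across pauses separate.

3. Measure the speed v within runs at each mutant concentration c.

4. Fit an exponential to the run lengths above x_min to obtain the characteristic length L. Treat runs cut off by tether breakage or the template end as censored, because the enzyme had not stopped.

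5. Calculate the stopping rate v/L at each concentration, and bootstrap over tethers for its uncertainty.

6. Fit v/L = k₀ + k_ex·c, with a single constant k₀. The intercept is the spontaneous stopping rate and should agree with your zero-mutant channel. The slope is the displacement rate constant you want.

7. Read a clearly positive slope as evidence of displacement, with a mean waiting time of 1/(k_ex·c). A mutant that merely occupies an abandoned primer adds nothing to this slope, since that run was already over.

8. If the slope is indistinguishable from zero, confirm that the mutant competes by premixing it in excess with active enzyme and checking that primer extension is suppressed. Then report an upper limit on k_ex.

State the force and concentration range with your answer. You can go ahead with the titration you have, without adding stabilization controls.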